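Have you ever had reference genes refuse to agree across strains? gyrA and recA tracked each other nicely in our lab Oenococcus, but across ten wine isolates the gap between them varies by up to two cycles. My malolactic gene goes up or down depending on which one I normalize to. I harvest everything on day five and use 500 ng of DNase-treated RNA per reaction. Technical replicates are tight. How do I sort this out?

The likeliest cause is that day five catches your isolates at different growth stages. Oenococcus strains grow at very different rates, and recA responds to stress while gyrA tends to follow growth. Harvest at a matched point in each growth curve, and measure pH and residual malate, since faster strains may have exhausted it. Giving matched cultures a malate pulse about an hour before harvest makes the comparison cleaner.

The next suspect is primer mismatches in some isolates, and that's the quickest thing to test. Run all three assays on 1 to 5 ng of genomic DNA from each strain. If the gap varies there in the same way, redesign the primers against conserved regions and confirm 90 to 110% efficiency. If it varies only in cDNA, expression differs, assuming your no-RT controls are clean and RNA integrity is similar.

Should the disagreement survive matched harvests, screen a few more candidates, such as ldhD, gyrB, rpoB and ftsZ, across all ten isolates with three independent cultures each. Rank them with geNorm or NormFinder and use the geometric mean of the best three, avoiding both gyrase genes together.

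If none is stable, report copies per nanogram of RNA alongside malate consumption rates. For now, treat malolactic differences under about fourfold as unresolved.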